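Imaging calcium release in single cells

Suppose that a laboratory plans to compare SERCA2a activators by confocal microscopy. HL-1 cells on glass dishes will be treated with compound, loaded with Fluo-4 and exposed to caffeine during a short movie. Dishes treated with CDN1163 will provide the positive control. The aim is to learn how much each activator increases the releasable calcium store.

Measure how quickly the control signal falls before allowing it to define a full response. A positive control is easily assumed to give a taller copy of the untreated trace. However, in HL-1 cells incubated for 2 h with CDN1163 and Calcium 6, the caffeine response becomes both taller and longer. Half-decay increases with dose from a few seconds to nearly a minute, so a short movie can end before the halfway point. It is not yet clear whether this carries over to Fluo-4 imaging, which is why the starting procedure includes a dose series.

First, prepare dishes with 0.1% DMSO and with three or four CDN1163 concentrations between 1 and 50 µM. Keep solvent, incubation time, temperature and illumination the same throughout.

Second, image 10 s of baseline, apply 10 mM caffeine, and continue for 3 min, taking a frame at least every 2 s.

Third, subtract background and calculate each cell's amplitude as (peak − baseline) ÷ baseline. Average within each dish, then divide by the mean for that day's vehicle dishes.

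Fourth, find the time from the peak to the midpoint between peak and baseline. For a trace that rises from 100 to 300 units, this is the time needed to fall to 200. Plot this half-decay against dose, and do the same for every candidate, since some activators raise the peak while leaving decay brief.

Finally, decide what role the control can have. If it prolongs the signal and an amplitude-only reference is required, start by testing a lower concentration that still lifts the peak. Reserve the status of 100% standard for a dose with vehicle-like decay. At any other dose, use CDN1163 to demonstrate responsive cells, and rank the activators against vehicle.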